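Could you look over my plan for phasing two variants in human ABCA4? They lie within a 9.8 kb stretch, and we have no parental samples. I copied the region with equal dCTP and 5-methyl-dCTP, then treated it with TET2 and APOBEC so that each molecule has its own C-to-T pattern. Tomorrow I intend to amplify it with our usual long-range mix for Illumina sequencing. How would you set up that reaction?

Put 5-methyl-dCTP in tomorrow's PCR too. Converted molecules this long may give little or no full-length product with ordinary nucleotides, yet amplify efficiently with it present. It pairs with G, so your patterns survive.

Use 100 µM each of dCTP and 5-methyl-dCTP, plus 200 µM each of dATP, dGTP and dTTP. Your long-range polymerase must read uracil and accept the modified nucleotide. The evidence is only qualitative, so run a standard-dNTP tube alongside. Check both on a gel between cycles 15 and 30, and keep the earliest adequate 9.8 kb product.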